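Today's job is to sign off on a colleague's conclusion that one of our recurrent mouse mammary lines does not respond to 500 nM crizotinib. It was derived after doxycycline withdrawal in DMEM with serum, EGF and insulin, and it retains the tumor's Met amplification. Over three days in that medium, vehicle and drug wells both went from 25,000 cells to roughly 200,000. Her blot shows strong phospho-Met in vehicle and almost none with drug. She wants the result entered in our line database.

Rejecting this because the medium lacks HGF would throw out a sound result. That worry applies when amplified cells need the ligand and barely divide without it, leaving an inhibitor nothing to suppress. Labs differ on whether they see this, so I checked her controls: log2(200,000/25,000) is three doublings. There was ample growth to block, and it continued with Met inhibited. I will accept the ordinary comparison and record the line as insensitive to 500 nM crizotinib in this medium.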